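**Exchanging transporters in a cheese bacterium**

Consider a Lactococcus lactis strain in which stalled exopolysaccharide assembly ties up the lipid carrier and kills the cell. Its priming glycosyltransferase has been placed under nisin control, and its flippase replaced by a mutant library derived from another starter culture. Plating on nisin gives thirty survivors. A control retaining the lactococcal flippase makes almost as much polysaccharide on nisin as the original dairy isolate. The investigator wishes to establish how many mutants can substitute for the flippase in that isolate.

The natural first move is to compare the two control yields, find them close, and conclude that nearly all thirty will transfer. Both yields, however, were obtained with an efficient flippase. Their difference does not measure the additional load that a poor one would face. New activities are often weak and may only just permit survival. Later steps may also limit yield, concealing a larger difference in precursor supply. These explanations are plausible but unproven, so transfer must be tested directly.

1. Discard survivors lacking polysaccharide and retransform the other alleles. Repeated rescue establishes causation under nisin induction only.
2. Determine polysaccharide per cell mass for each mutant, the dairy isolate and the induced control. Examine colony size and cell shape. A low yield suggests marginal function even when growth looks convincing.
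3. Construct the strain on which the answer chiefly depends. Leave the priming enzyme under its natural regulation, and put an inducible lactococcal flippase gene at another site. With this copy induced, insert each mutant at the native flippase locus, preserving the promoter and ribosome-binding site. The extra copy prevents selection of suppressors during construction.
4. Plate serial dilutions with and without inducer, including the lactococcal and unmutated foreign flippases as controls. Record colony size and calculate plating efficiency as uninduced count divided by induced count, corrected for dilution. A value near one with healthy colonies indicates rescue. Test every allele, since a sample cannot speak for the others.
5. Remove the extra copy from strains that pass, because leaky expression could be sustaining them. Verify that they still make polysaccharide.

Report rescue separately for the two backgrounds. Plan for the possibility of losing more than half the candidates, although those with normal yield and shape may do better. The evidence is too narrow to supply a general success rate. This extra testing is unnecessary when selection already used native expression and gene dosage.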